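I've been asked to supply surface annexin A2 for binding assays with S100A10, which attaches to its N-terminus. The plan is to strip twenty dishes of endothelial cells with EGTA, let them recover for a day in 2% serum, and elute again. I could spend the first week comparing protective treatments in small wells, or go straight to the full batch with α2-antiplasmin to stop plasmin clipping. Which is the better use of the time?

Going straight ahead stakes everything on there being a single way to lose the N-terminus. If two processes can each bring about a result, eliminating one may hardly change it. I remember this from vinculin, an adhesion protein that two separate contacts keep folded. The familiar activating mutant weakens only one, and still won't form droplets with talin. Both have to go.

My equivalents would be plasmin and some other protease. With one still active, I'd hand over partly clipped protein, and weak binding might be mistaken for a property of surface annexin A2.

Vinculin can't identify that enzyme for me, but serum-containing endothelial cultures are known to have a chymotrypsin-like activity, probably from the serum itself. It can make most of the 33 kDa form, and plasmin makes a near twin, so neither inhibitor suffices alone.

I'll take the small wells first. They'll get 30 µM fresh chymostatin, 0.66 µM α2-antiplasmin, both, or neither, immediately after stripping. I'll blot with a C-terminal antibody beside stripped-cell lysate. If the pair leaves only faint signal below 36 kDa, all twenty dishes get both, with the same serum lot.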